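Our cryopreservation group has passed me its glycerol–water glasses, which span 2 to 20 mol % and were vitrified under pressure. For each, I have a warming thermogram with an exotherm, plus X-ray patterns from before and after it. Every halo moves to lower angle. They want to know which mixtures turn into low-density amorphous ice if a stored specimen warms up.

A densified glass can expand and give off heat just by becoming mobile, and this can happen near the temperature of water's polyamorphic transition. My before-and-after patterns therefore can't sort these mixtures. I need to learn which have two distinct glass transitions.

1. I'll extend the series with pure water and a concentrated glycerol reference.

2. I'll pressure-anneal each to expose the dense state's glass transition. My starting route is 175 K at 1.9 GPa, decompression at 140 K to 0.15 GPa, and a quench. That recipe comes from LiCl, so I'll confirm that these samples stay amorphous.

3. I'll heat at 30 K/min just past the first exotherm, stopping short of crystallization, then anneal near 128 K for 30 minutes, cool and reheat.

4. I'll magnify both traces for the deciding comparison. A separate, lower transition in the dense glass supports polyamorphism. One large transition common to both traces and resembling the concentrated reference indicates relaxation. In LiCl these lie near 120 K and 140 K respectively, but glycerol needs its own references. A large rescan step alone settles nothing, since it can follow a real transformation.

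5. I'll vary the heating rate q over 10–50 K/min and fit ln q = constant − E/(R·Tg), with Tg the onset and R the gas constant. As a guide, the activation energy E is 20–40 kJ/mol for water-like glasses and 60–90 kJ/mol for solute-dominated ones.

6. I'll record diffraction about every 2 K. A jump with coexisting halos favors polyamorphism, while drift over about 10 K favors relaxation. Wide halos can conceal coexistence, so the calorimetry has to concur.

The glycerol boundary may lie around 10–15 mol %, but reports are mixed and preparation matters. I'll locate ours by where the lower transition disappears. Mixtures that test as relaxing will be described as relaxing continuously toward their ambient-pressure structure, without the label of low-density amorphous ice.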